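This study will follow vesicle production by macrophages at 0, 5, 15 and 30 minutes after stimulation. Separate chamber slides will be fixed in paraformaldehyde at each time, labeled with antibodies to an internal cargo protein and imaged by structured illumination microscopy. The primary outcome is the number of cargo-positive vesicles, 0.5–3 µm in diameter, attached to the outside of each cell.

Analysis will include only slides permeabilized with 0.0015% SDS and 0.0006% Triton X-100 in PBS (8 minutes, room temperature), washed gently once and stained detergent-free. Mixtures only about seven times stronger can detach vesicles, so conventional permeabilization could flatten the time course regardless of optical resolution.

Counts will be presented as minimum estimates, because even mild processing can remove approximately half. Since that figure is poorly established, retention will be calculated at each time point as transmitted-light vesicles per cell after staining divided by the corresponding count just after fixation.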